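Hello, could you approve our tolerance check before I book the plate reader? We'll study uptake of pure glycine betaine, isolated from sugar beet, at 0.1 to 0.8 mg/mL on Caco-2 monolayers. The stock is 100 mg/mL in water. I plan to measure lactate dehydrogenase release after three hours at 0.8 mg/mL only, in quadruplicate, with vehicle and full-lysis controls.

Your plan resembles a risky one, since it lets the top dose speak for the rest. With materials that clump or dissolve badly, the top dose can be the least active. A greasy antibacterial peptide can even lose its inhibition zone on agar as the dose goes up, for unknown reasons. Ethanolic plant extracts can hide membrane damage at high doses too, probably because hydrophobic constituents precipitate in the medium.

That needs something liable to separate out or cluster, and you have nothing of the kind. Betaine is one small, extremely water-soluble compound, and your highest dose is over a hundred times more dilute than your aqueous stock. The cells will see what you add.

Book the reader. Subtract the vehicle signal, express release relative to full lysis, and if it is below 10%, go ahead with your range.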